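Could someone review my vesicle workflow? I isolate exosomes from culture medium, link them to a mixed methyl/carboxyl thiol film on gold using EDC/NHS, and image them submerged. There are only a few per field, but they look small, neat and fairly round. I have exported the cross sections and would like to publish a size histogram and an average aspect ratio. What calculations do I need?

Accepted answer: Hold the histogram until you have tried another support. Finding just a few small particles is what you would expect if larger exosomes had burst or failed to bind. Your chemistry can shrink the reported diameter by something like a factor of two, and no calculation retrieves vesicles that are absent. Poly-L-lysine with glutaraldehyde on mica generally holds more of them with less flattening.

1. Cleave mica and cover it with 100–200 µL of 0.01% (w/v) poly-L-lysine.
2. Follow with 100–200 µL of 0.2% glutaraldehyde in water.
3. Add about 15 µL of exosomes in a buffer free of amines. Each of these three incubations lasts 30 minutes and ends with a thorough wash in PBS, pH 7.2.
4. Keep the sample in PBS and image within a day, tapping with a cantilever of about 0.1 N/m.
5. Record height H and half-height width W for roughly 100 particles.
6. Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is tip radius and θ is its half-angle. This suits rounded objects much taller than r.
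7. Estimate each free diameter as (D²H)^(1/3) and graph H/D against it. A falling line shows that bigger exosomes spread more. Your average ratio could hide this, since debris and little survivors can be round too.
8. Overlay both surfaces' histograms with electron microscopy or light scattering of that isolate, allowing for scattering's bias toward large objects. A missing upper tail points to losses, while overly wide particles of normal height point to clumps.

Publish from the support that matches better, or try another if both fail. That check matters because the evidence is sparse and does not separate substrate, wettability and linker effects. Even on mica, expect H/D around two thirds, and label it as immobilized shape.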